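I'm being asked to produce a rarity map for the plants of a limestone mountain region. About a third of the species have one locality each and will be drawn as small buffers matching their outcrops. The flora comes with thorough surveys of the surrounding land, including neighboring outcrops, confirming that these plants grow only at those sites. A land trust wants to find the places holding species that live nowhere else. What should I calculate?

I'll weight every species by 1/A, the inverse of its range area. That gives the greatest weight per cell to plants confined to one outcrop, which is exactly what the trust wants to find.

A large share of one-locality species would give me pause if their sites lay amid unsampled country. Those species can dominate a rarity map with small, isolated hotspots that might only reflect where someone collected. In that setting I would consider 1/(A + c), with a constant chosen to fade the specks while keeping known centers.

Here, though, the surrounding land has been searched and the plants are absent from it. Their small ranges are real, and a sharp peak on a single outcrop is a correct result. Adding a large constant would make those plants count almost the same as more widespread ones and could hide the sites I'm supposed to identify.

So I'll calculate the areas, sum 1/A in each cell of an equal-area grid, and send the trust the highest-scoring sites with a list of the species confined to each.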